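An anthocyanin preparation that looks inactive in a color-based enzyme assay can still be an inhibitor. With porcine α-amylase releasing chloronitrophenol, read at 405 nm, black carrot extract and several of its HPLC-purified anthocyanins give rates at or above the uninhibited control at 12.5–50 µM, despite enzyme-free blanks. Yet the extract and at least one of those isolates inhibit by calorimetry at 100 µM. Trusting absorbance alone would discard real inhibitors, so take unchanged or faster rates with a plant pigment preparation as a warning. The likely explanation is an optical artifact, possibly from co-purified compounds strengthening the product's absorbance. Alternatively, the methods may disagree because they use different inhibitor and enzyme concentrations.

1. For the optical assay, a workable routine is to equilibrate anthocyanins at assay pH for an hour and stay at or below 50 µM, because they absorb at 405 nm themselves. This does not prevent the problem.

2. Results differ between labs, so check your own preparation by reading a 0–35 µM chloronitrophenol standard curve with and without it, at its working concentration and matched pH. If the slopes differ, converting rates with the slope measured in that preparation is an unvalidated correction, but the first to try. Whatever the slopes show, this check does not replace the next step.

3. Recheck unchanged or faster rates by single-injection isothermal titration calorimetry. Load about 1 mM substrate at 37 °C, with and without 100 µM anthocyanin. Inject enzyme once, to about 5 nM, and record power until it returns to baseline. An inhibitor lowers the initial power and prolongs the reaction.

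4. Verify each preparation's anthocyanin concentration and run cyanidin-3-glucoside alongside it at the same dose, with the same enzyme, substrate and pH. This gives a ranking at that dose, but no inhibition constants. Do not assume that acylation strengthens inhibition: even by calorimetry, labs differ on whether black carrot extract, which is rich in acylated forms, is stronger or weaker than this reference.

Absorbance does detect inhibition by commercial anthocyanin-3-glucosides at 25–50 µM, by purified blackcurrant anthocyanins, and by black carrot's main feruloylated anthocyanin once isolated. The problem may or may not extend to other plants' preparations, so give them the same checks without assuming that every null hides an inhibitor. If a preparation leaves the optical rate unchanged or raises it, measure the rate without light before you rank it or call it inactive.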